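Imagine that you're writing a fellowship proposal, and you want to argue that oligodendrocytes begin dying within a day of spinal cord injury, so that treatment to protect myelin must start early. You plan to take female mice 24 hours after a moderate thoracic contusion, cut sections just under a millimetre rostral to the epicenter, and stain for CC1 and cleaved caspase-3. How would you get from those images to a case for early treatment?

You'd be tempted to call every double-positive cell a dying oligodendrocyte. But in that tissue, on that day, CC1 staining also lights up grey matter neurons. You could write a whole proposal about myelin on the strength of dying neurons. And your shams would look lovely, because neurons only acquire the signal after injury.

So before anything else, draw the border between grey and white matter, and keep two tallies. In white matter you can use CC1, with a no-primary control on injured cord. You could stop there, and people do. That approach hasn't been compared with the other options, and you give up the grey matter.

Suppose you want the grey matter too. Take injured and sham sections, at your time point and your distance, and stain for CC1 together with NeuN, using a NeuN antibody that wasn't made in mouse. Damaged neurons can lose some NeuN, so use your eyes as well. Look for a big cell body with a pale nucleus. Then take the next section and drop just the CC1. Keep the secondaries and the exposure the same.

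Now ask three questions. Are the neurons negative? Are the small glia clearly stained? Is the channel dark without CC1? You need three yeses to trust CC1 by itself.

If the neurons are positive, spend a channel on SOX10, again with a non-mouse antibody, and insist on both markers. In principle that removes the neurons, wherever their signal comes from. If the channel glows even without CC1, you can only say "oligodendrocyte lineage", because precursors have SOX10 as well. Rule out autofluorescence, try blocking mouse IgG, and look again.

Then write your proposal. Describe any unconfirmed grey matter cells as unidentified and possibly neurons, and rest your argument for early treatment on the white matter and the cells you have confirmed.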